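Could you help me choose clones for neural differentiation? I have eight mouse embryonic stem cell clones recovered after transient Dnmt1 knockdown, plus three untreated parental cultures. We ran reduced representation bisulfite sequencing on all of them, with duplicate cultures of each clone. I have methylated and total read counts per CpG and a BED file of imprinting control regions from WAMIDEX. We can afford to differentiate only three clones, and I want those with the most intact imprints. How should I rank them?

The methylation that marks an imprint does not always stop at its catalogued coordinates. A catalogue can split one region in two or end it early, and your libraries cover only patches of DNA. If the main patch falls between two entries, intersecting with the BED file discards nearly all the evidence at that locus, and a damaged clone could reach your shortlist. Settle the boundaries before ranking.

1. Test CpGs genome-wide against the parental cultures. Require at least 20 reads in every sample, a difference of at least 25 percentage points and q ≤ 0.01.

2. Plot every covered CpG at each control region, significant or not, including gaps between entries and 1–2 kb on either side. Count tested and hypomethylated sites inside, between and beside the entries. Give this step the most care, and call no locus unassessable before doing it.

3. Look for runs near 50% in the parental cultures that fall severely in affected clones. Dnmt1 knockdown also demethylates ordinary DNA, so a drop alone is insufficient.

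4. Merge entries at one locus when the gap shows that pattern. Extend an edge to the last CpG of an adjoining run that shows it across replicates, stopping where pattern or coverage ends. Uniform padding would mix in nonimprinted DNA.

5. Freeze the coordinates for all samples. Calculate 100 × methylated reads / total reads per CpG, then average all sites meeting the depth requirement, regardless of significance.

6. Report scores and CpG counts under both sets of boundaries, checking that parental scores stay near 50%. Rank clones by how many regions remain near parental levels, counting unassessable loci as unknown.

Most entries will probably need no change. Support for such revisions comes from few loci, and drawing them from the samples you score can exaggerate loss. Confirm any that alter your top three in independent lines or with allele-specific data.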